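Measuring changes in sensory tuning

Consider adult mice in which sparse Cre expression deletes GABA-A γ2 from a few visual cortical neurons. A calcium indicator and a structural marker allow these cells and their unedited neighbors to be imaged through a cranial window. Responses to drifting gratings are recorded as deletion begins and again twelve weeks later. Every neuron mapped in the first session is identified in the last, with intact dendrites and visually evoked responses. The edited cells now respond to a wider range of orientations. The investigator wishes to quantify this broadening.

A paired comparison is appropriate for these data. Long-term removal of inhibition needs different handling when the fate of the cells is unknown. In the adult paraventricular hypothalamus, for example, γ2 deletion can produce straightforward disinhibition at first and cell death within two to three months. Late recordings then describe a surviving subset, while whole-animal changes may reflect missing tissue. Such designs call for apoptosis staining and reporter-independent counts through the final measurement.

In the present example, the entire starting population is accounted for and responsive at week twelve. Neither neuronal loss nor selection of survivors can explain its broader tuning, so the analysis proceeds in the ordinary way.

Fit an orientation tuning curve to each cell at both sessions, using identical criteria. Subtract the initial width from the final width. Compare this change between edited cells and their neighbors in a mixed model that groups cells by mouse. Report the difference and its confidence interval as the effect of γ2 deletion on tuning in living neurons.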